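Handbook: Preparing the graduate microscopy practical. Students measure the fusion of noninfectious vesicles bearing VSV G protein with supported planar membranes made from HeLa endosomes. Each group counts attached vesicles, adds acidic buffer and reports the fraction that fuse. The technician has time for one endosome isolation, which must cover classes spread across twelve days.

Each fusion signal arises when a bound vesicle merges with a well-formed bilayer. Membranes from frozen endosomes can be malformed, permitting attachment but no merger.

1. Label the tube "4 °C, do not freeze," because routine −80 °C storage could spoil every class.
2. Isolate just before the course, since refrigerated endosomes last up to two weeks, with approximately a quarter less fusion.
3. Before each class, verify smoothness and the fused fraction of bound vesicles. Attachment alone conceals damage, and this storage behavior is known for Lassa pseudovirions, so yours may differ.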